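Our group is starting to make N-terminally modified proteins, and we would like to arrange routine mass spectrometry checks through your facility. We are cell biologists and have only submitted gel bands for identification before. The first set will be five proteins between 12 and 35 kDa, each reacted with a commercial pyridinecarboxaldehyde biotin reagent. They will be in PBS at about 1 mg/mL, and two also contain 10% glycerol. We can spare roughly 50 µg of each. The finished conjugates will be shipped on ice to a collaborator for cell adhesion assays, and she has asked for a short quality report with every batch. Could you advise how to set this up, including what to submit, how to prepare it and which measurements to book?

Please book intact protein LC-MS under denaturing conditions, with deconvolution, for each conjugate and its unmodified control, making ten samples initially. This shows whether the protein has the expected mass, how many labels it carries and roughly what fraction is modified. Submit solutions, since gel bands aren't suitable. Treat this set as a pilot before buying reagent in bulk, ideally with one or two alternative reagents alongside, because yield, selectivity and stability vary with each pairing of protein and reagent.

About 20 µg of each at 1 mg/mL is ample, leaving the rest for repeats. Remove excess reagent from the whole batch with a 7 kDa cutoff spin desalting column, twice if your collaborator uses streptavidin, because free biotin reagent competes for binding. PBS and 10% glycerol are manageable with online desalting, but list them on the submission form and avoid detergents and carrier proteins such as BSA.

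Include each exact sequence with tags, the expression host, known disulfides, the reagent's datasheet and the labeling date. The expected increase is the reagent's salt-free mass minus 18 Da. Please flag glycosylated proteins, which may need PNGase F treatment. It is worth submitting the controls before labeling, since a blocked N-terminus won't react. Proline in second position also prevents stable N-terminal labeling.

Intact mass doesn't establish where the label sits. These reagents can form lasting adducts elsewhere, though how often is unclear. If multiple labels or adducts 18 Da heavier than expected survive cleanup, even single labels may be misplaced. In that case, or if you need evidence of the site, add peptide mapping once per protein, allowing another 10 µg and a short digest to limit label loss. For proteins too heterogeneous for intact analysis, a streptavidin gel shift with unboiled samples is a useful fallback.

These conjugates lose their label over time, especially when warm, and some do so within days even in the cold, so book ahead and bring them on ice just after cleanup, close to the shipping date. For the first batch of each protein, also test an aliquot kept on ice for the shipping time and then at 37 °C for the assay duration. Change reagent if too little correctly labeled protein remains.

Each batch report should give the batch number, concentration, buffer, labeling and analysis dates, expected and observed masses, and approximate percentages of unmodified, singly and multiply labeled protein, with the spectra attached. Agree on a minimum labeling level with your collaborator before the first shipment.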